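A frog egg cell that gives no current under light seems to show that the rhodopsin it expresses is no ion pump. Yet a tag joined directly to the protein's C-terminal end can silence a working pump, even when the tag is small. It possibly obstructs pumping or hinders delivery to the surface.

Likewise, a protein variant coupled to liposomes through randomly chosen lysines can seem to have lost its affinity for a receptor. Probably too little attaches, or its binding face is turned away. Attachment through one defined site can restore the signal.

In both cases, a modification made for the sake of measurement removes the activity being measured.

**Exercise**

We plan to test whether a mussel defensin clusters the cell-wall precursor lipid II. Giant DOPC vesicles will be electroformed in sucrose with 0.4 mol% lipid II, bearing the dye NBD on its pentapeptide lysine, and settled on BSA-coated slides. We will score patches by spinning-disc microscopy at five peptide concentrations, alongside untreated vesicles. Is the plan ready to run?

**Solution**

One derivative represents the natural molecule throughout, and anything attached near a working surface can keep partners from fitting. NBD corresponds to the pump's tag, and the pentapeptide to the coupled protein's binding face. Smooth vesicles, like the missing current, could get an active molecule classed as inactive. Here, however, the attachment is on the target, so it is the lipid that needs redesigning.

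Revise the plan first. Lysine labelling can conceal clustering by ligands that engage the pentapeptide, probably because the dye interferes. The evidence comes from one fungal defensin, so the mussel peptide needs its own check. Click NBD-alkyne onto lipid II with an azide at the far end of its tail, and compare both probes at 0.4 mol%. Patches with only the tail probe would implicate the lysine label. Confirm assembly by atomic force microscopy with 1 mol% native lipid II, including bilayers that lack it.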